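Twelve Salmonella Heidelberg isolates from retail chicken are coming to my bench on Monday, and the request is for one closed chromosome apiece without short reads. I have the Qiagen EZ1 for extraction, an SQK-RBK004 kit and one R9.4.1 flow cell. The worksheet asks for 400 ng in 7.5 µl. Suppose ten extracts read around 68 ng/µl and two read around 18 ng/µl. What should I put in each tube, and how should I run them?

The worksheet would have me pipette almost 6 µl of the stronger extracts. That treats the liquid as inert, but everything in it goes into the transposase reaction, and more than 2 µl of EZ1 eluate inhibits rapid library preparation. The basis for that is bench experience, with no documented comparison, so 2 µl is a working limit and not a proven optimum. I'll hold to it.

Can I afford the lost mass? About 125 ng of diluted, unpurified DNA can close a Heidelberg chromosome from long reads alone with this kit and flow cell, though perhaps less reliably than a full input. Cleaning everything as a routine brings no detectable gain in depth, read length or closure, so I'll save the beads for tubes that need them.

First I'll measure each extract by Qubit and double the concentration to get the mass in 2 µl. At 68 ng/µl that is 136 ng, which is enough to proceed. Those samples get 2 µl of eluate and 5.5 µl of water.

At 18 ng/µl I'd have just 36 ng, well down in the untested range. For those two I'll add 1× AMPure beads, flick to mix, wash as the manufacturer directs, air-dry for up to 20 minutes, elute in 20 µl of water and measure again. Once the DNA is in water, I can use up to 400 ng in 7.5 µl.

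I won't rely on just switching the EZ1 elution liquid. Azide in the buffer is a possible culprit, but so is carried-over salt or ethanol, and dilution and beads lower the level of any of them.

So I'll dilute the ten strong extracts, clean the two weak ones and run all twelve barcodes for 48 hours. I'll assemble with Flye and give any chromosome that stays open a try in Canu.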